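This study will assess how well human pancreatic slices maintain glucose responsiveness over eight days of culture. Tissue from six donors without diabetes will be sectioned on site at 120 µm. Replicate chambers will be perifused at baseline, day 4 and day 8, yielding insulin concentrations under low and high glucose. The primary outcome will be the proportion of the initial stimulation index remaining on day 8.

The outcome is built from two ratios: stimulated over basal release gives the index, and the later index over the initial index gives retention. Slices perifused on the day of sectioning have a lower index than those cultured for a day, so using them as the denominator would overstate preservation.

Baseline is therefore defined as perifusion after 24 hours of rest in culture. Washout will be identical at all time points. For each donor, chamber indices will be averaged, and the day 4 and day 8 means divided by that donor's baseline mean. Results will be combined only after this step, because donors vary widely. Absolute basal and stimulated insulin will be tabulated with every index.

The analysis assumes no particular cause for the low early index, as temporary cutting stress and insulin leakage both remain possibilities. It also makes no claim that the rested value matches secretion in the living donor. Any cutting-day runs will be listed separately, and only the 24-hour baseline will enter the primary outcome.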